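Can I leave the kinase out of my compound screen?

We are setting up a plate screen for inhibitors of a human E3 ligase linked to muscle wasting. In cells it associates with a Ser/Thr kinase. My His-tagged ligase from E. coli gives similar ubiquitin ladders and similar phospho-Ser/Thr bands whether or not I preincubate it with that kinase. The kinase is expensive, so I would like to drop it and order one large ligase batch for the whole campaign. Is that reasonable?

Your comparison cannot settle that yet. Either the ligase needs no phosphate, or it picked up enough from E. coli kinases to be active already. In the second case your screen would rely on a modification you do not control, and the large batch might differ. The evidence for host activation is sparse and qualitative, but your band without kinase is a reason to check.

1. Dialyze the ligase against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT, with salt if it needs it. Put aside an untreated sample.
2. Add lambda phosphatase in its buffer plus 1 mM MnCl₂ and leave it for two hours at 30°C. Find the dose at which the band stops fading. Take a mock tube through everything.
3. Repurify, making sure the phosphatase does not bind your resin. Alternatively, put orthovanadate in all tubes after confirming that the kinase and ubiquitination enzymes tolerate it. Avoid EDTA and heating if the ligase binds zinc.
4. Incubate some dephosphorylated ligase with kinase for an hour at 30°C in 50 mM HEPES pH 7.9, 1 mM DTT, 0.2 mM ATP and 10 mM MnCl₂ or the preferred metal. Set up a kinase-dead tube too.
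5. Blot the untreated, mock, dephosphorylated and rephosphorylated material together, and calculate phospho-signal divided by His signal.
6. Run ubiquitination with equal ligase inputs. Probe for the kinase as well, because its ubiquitination would inflate the ladder.

If the phosphate goes and activity stays, drop the kinase from this assay. If both go and the kinase brings them back, phosphorylation probably supports activity, so phosphorylate the screening stock deliberately or verify each batch. If activity never returns, you have not excluded damage. If the band will not fade, use intact mass spectrometry to distinguish antibody background from protected phosphate before you order.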